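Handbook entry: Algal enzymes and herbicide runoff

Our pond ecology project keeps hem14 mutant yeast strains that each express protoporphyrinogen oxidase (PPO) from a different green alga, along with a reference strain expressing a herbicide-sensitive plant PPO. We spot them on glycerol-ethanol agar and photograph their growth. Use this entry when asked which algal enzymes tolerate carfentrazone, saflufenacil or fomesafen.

1. Dose high, because yeast may withstand concentrations until they reach several hundred times the enzyme IC50.
2. Give each herbicide its own medium, because acidity helps saflufenacil but hinders carfentrazone. Try 500 µM at pH 3 and 100 µM at pH 6, respectively.
3. Test the reference first at both pH values, doubling or halving doses until growth nearly disappears, because these settings are provisional. Compare algal strains there.
4. If the reference keeps growing, as it may on fomesafen, assay the enzymes directly. Colonies on such plates say nothing about tolerance.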